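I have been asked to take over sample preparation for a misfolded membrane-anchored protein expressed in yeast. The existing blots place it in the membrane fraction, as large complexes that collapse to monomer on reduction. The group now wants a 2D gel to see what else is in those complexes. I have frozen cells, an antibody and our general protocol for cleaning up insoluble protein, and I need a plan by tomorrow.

Above all, I need the complexes to dissolve in focusing buffer. That argues against the customary Triton X-100 wash, which can turn membrane-embedded aggregates into larger ones that resist this buffer. I could lose most of my target in the clarifying spin. Exposed transmembrane segments probably stick together, although that is unproven.

So I will lyse without detergent, preclear at just 800 × g for 5 minutes, and collect membranes at 16,000 × g for 45 minutes at 4°C. I will skip washing. For each gram of cells, the drained membranes get 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. After another 45-minute spin at 20°C, I will add ampholytes to 0.5% to the supernatant and focus it.

The evidence for this is narrow, so I should check my own protein. I will boil the leftover pellet in 4% SDS with DTT and blot equal proportions of both fractions. The supernatant's share of the total signal is my recovery.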